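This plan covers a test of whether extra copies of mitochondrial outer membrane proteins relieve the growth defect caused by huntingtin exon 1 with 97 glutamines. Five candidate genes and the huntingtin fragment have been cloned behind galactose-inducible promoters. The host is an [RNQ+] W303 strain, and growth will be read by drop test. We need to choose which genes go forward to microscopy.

Cultures. Fresh, independent transformants from one stock, including empty-vector and Hsp104 controls, will grow in selective lactate at 30°C. Half of each culture will then spend the night in selective 2% galactose while half stays in lactate. Both halves will be matched for density and spotted in tenfold steps on selective galactose and glucose.

Rationale. Q97 aggregates within hours, so a suppressor first induced on the plate may yield just a few colonies. A night in galactose allows even rescue, probably because protected cells lose Rnq1 seeds and multiply. Evidence for this is limited, so a pilot will set the induction time at which Hsp104 grows evenly and empty vector remains inhibited.

Scoring. The primary outcome is reproducible, uniform growth above empty vector in the preinduced set. Its glucose spots need not match, since polyQ kills cells during preculture. The secondary outcome is the colony count in direct spots relative to empty vector.

Confirmation. Preinduction can enrich unrelated escapers, so genes advance only if rescue survives retransformation and Q97 is still expressed.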